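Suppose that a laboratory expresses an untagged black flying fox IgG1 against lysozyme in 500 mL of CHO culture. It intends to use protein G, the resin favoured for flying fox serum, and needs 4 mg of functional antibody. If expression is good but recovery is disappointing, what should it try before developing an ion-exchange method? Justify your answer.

Model answer: The choice of method rests on an aggregate result, although the product is a single molecular species. Aggregates mask differences among their parts, so options that look poor overall may serve one part well. Reasoning from serum, the laboratory would think affinity capture exhausted and start needless method development.

It should try protein A. Recombinant black flying fox IgG1 purifies on both resins, and its own subclass and Fc contact residues are the proper guide. Serum's preference may reflect other subclasses, though this is unconfirmed.

Load clarified supernatant below capacity, wash at pH 7.4, and elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS. A better yield is not guaranteed, so compare the heavy chain in load, flow-through and eluate to locate any loss.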